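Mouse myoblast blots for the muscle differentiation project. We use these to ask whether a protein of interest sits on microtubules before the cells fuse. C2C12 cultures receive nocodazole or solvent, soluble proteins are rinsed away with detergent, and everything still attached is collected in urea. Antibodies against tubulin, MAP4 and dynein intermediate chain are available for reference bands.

1. Verify treatment with tubulin and MAP4, and load equal cell equivalents. Avoid dynein as a reference, because nocodazole can increase retained dynein, dynactin, BICD2 and LIS1, apparently by moving them onto the nuclear envelope.
2. Read each band's change as gain elsewhere minus microtubule loss, because nuclei are collected too. A steady or stronger band leaves binding possible.
3. Stain treated and control cultures before and after rinsing, checking nuclear rims first. The extraction evidence comes from one human line, so myoblasts need their own confirmation.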